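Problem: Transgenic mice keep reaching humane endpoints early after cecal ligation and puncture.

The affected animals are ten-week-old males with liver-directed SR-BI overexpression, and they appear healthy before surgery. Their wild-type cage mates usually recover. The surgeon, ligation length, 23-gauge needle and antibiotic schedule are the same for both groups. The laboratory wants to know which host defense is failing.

Possible cause: The adrenals may hold almost no lipid even before surgery and release too little corticosterone afterward. Minimal transgene expression there offers no protection, and immune assays alone will miss the problem.

Action: Stain resting adrenals with Oil Red O and compare septic corticosterone across genotypes. Before blaming host defense, randomize both transgenics and cage mates to postoperative methylprednisolone plus fludrocortisone or to vehicle. Count only improvement over same-genotype vehicle mice as rescue, since steroids can level survival by hurting controls. Rescue with both measurements low supports an adrenal contribution.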